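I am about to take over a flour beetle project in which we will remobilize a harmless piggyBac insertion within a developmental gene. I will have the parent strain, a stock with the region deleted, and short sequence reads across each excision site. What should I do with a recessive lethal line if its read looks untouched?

These reads come from primers close to the old insertion, so anything farther out goes unseen. Tiny indels can lie 1–2 kb away in lethal excisions of one fruit fly P element. I don't know that beetles share this, but I could lose an allele by assuming otherwise.

I'll mate the line and its parent to the deletion stock. Should both complement, I'll hunt elsewhere. Should only the new line fail, I'll save it, compare its whole gene and flanking sequence with the parent's, and treat differences as leads that need proof.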